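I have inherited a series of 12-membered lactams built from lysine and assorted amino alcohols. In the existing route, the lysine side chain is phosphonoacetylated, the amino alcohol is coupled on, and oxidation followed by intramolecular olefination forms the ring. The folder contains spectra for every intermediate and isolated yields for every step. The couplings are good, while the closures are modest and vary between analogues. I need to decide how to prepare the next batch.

Each closure yield records a competition between a chain reaching its own aldehyde and that aldehyde being lost to other reactions. These chains contain two secondary amides, which favor extended shapes, so modest yields make sense.

A removable 2,4-dimethoxybenzyl (Dmb) group should help the chain turn. My first instinct is to put it on the central amide, but that nitrogen is attached to the aldehyde's α-carbon. Dmb there can stop cyclization entirely, probably by obstructing attack. It belongs on the lysine ε-nitrogen, where I can hope for yields around 80%. That means installing it before the phosphonoacetyl group.

I will start from Nα-Cbz-lysine, since Boc tends to close less well. I will treat it with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight and collect the solid. Next I will acylate with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane, then attach the unprotected amino alcohol with PyAOP and DIPEA.

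The oxidation takes Dess–Martin periodinane (1.2 equivalents) in dichloromethane for 90 minutes, followed by thiosulfate and bicarbonate washes. I will feed the crude aldehyde over two hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, ending near 5 mM, and leave it stirring overnight at room temperature. I want to see the monomer's mass and a vinyl coupling near 15 Hz.

Four hours in 9:1 TFA/thioanisole at 50 °C will remove both Dmb and Cbz. I will avoid aqueous TFA with triisopropylsilane, which leaves a stubborn N-benzyl impurity. Any acid-sensitive side chains must go on afterward.

The evidence against the central position is narrow, and the steric explanation is an inference. If we change ring size, I will try both placements and an unsubstituted control on a small scale.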